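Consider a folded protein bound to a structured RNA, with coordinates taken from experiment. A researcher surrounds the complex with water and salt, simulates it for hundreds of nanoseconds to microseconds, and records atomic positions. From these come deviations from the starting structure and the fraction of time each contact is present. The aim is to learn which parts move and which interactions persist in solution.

Every contact competes with hydration of its partners. For a two-state contact at equilibrium, occupancy is

p = 1 / (1 + exp(ΔG/RT)),

where ΔG is the contact's free energy minus that of its separated, hydrated partners. Near room temperature, favoring hydration by just 1 kcal/mol cuts the odds of contact about fivefold. More motion can therefore reflect model imbalance, and cannot simply be credited as better sampling.

Such imbalance is a plausible, untested explanation for why polarizable O3P with ff19SB/OL3 can disorganize proteins within hundreds of nanoseconds. Use fixed-charge water for production, restrain structural metals, and inspect loops, termini and metal sites first. Measure protein and RNA RMSD separately, since only one partner may fail.

Breaking a contact network also requires crossing barriers, so errors can surface late. Even OPC can disrupt interfaces and intricate RNA folds after 500 quiet nanoseconds.

Hence, run about four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, then extend both, monitoring interface and tertiary contacts continuously. With evidence still sparse, treat disagreements as unresolved.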